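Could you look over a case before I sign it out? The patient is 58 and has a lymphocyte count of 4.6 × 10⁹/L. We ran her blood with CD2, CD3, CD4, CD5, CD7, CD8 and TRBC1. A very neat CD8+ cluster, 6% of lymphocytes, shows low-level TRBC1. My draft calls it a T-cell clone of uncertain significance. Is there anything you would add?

That draft could give her a clone she does not have. TRBC1-only staining frequently produces dim clusters in benign blood, and your term requires proven restriction.

Write instead: "A TRBC1-dim subset comprises 6% of lymphocytes. It may be artefactual and is indeterminate for clonality."

Then run TRBC1 and TRBC2 in one tube, selecting the suspect αβ cells by their other antigens and collecting at least 200. Call restriction only if either isoform exceeds 85%. Without TRBC2, use Vβ analysis or gene rearrangement testing if her clinical picture warrants it.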